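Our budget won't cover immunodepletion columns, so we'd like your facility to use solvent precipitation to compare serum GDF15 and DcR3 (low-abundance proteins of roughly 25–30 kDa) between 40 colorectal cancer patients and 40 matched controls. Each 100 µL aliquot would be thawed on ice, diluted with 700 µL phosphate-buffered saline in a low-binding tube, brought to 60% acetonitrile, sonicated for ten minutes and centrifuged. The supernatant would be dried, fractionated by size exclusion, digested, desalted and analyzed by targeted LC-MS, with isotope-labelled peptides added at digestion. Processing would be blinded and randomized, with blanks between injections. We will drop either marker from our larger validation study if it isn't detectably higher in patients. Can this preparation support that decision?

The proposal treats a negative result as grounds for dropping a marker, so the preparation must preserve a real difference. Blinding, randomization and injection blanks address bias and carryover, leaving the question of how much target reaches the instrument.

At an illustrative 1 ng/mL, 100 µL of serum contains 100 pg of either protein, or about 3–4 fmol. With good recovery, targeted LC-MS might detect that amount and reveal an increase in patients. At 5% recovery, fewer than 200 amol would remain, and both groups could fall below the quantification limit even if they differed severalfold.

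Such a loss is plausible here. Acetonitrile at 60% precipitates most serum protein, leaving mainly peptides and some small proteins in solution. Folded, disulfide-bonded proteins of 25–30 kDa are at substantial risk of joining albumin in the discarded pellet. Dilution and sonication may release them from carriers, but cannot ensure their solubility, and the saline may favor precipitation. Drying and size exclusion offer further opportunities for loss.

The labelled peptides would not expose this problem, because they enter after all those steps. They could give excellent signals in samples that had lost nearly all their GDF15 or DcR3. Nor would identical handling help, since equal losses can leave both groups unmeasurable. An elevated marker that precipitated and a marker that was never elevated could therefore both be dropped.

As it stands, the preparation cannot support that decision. Measuring the loss would not prevent it, so the useful question is which ingredient could be changed to keep the targets dissolved while albumin still precipitates. Using less acetonitrile would leave more albumin behind. The saline, however, makes up seven-eighths of the aqueous volume and supplies most of the salt, which screens the charges that help keep proteins apart. Nothing downstream requires it.

Solubility principles make that diluent suspect, but cannot say whether removing it would separate these particular proteins from albumin. That has been found by trial, and the evidence is only qualitative. With plain water, small markers tend to stay soluble at 60–65% acetonitrile while abundant proteins precipitate. With saline or phosphate buffer, the markers tend to come down too.

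Replace the saline with water. Mix 100 µL of serum with 100 µL of pure water and 300 µL of acetonitrile, sonicate for ten minutes at 20 °C, and centrifuge at 12,000 × g for ten minutes. Before committing the cohort, compare pooled serum spiked with intact GDF15 and DcR3 before precipitation against aliquots spiked just before digestion. Let a negative result eliminate a marker only if its recovery is reproducible and sufficient to quantify control-level concentrations.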